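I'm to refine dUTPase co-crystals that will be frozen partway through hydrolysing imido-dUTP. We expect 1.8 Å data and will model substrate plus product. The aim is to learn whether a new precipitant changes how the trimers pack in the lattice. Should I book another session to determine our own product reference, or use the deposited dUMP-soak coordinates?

Borrowing coordinates means imposing part of the answer, and a fit passes errors in imposed parts to its free ones. Voltage dyes look too sensitive, for instance, when their calibration assumes excessive sodium permeability.

That could well happen here. Product formed in the crystal can keep its inverted pose, while soaked dUMP relaxes, so I may see a stray peak beside phosphorus. If I were deciding between a mixture and an intermediate, I'd need these same co-crystals aged to completion.

But my question is about packing. The unit cell and symmetry come from the diffraction pattern, and the placement of the trimers rests on thousands of protein atoms. One misplaced phosphate per site can't change either. I'll use the deposited coordinates, refine as usual, and compare the lattices without booking more time.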